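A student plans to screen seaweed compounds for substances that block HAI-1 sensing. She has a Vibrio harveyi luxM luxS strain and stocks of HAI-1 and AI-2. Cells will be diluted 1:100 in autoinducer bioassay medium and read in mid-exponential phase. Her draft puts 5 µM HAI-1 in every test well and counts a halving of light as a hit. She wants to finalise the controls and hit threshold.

**1. How much light will there be to inhibit?**

There will probably be too little for a useful screen. HAI-1 alone should yield only around 0.1% of what AI-2 yields, because vacant receptors still phosphorylate the shared relay and occupied LuxN is incompletely inhibited.

To reach this prediction, list the intact synthases and consider timing. Only CqsA remains, and its CAI-1 arrives mainly around stationary phase. Signal-specific reporters can check this in fluids sampled during growth. Her wells thus match a luxS cqsA mutant, which is dark despite making HAI-1. Larger effects on exoprotease or isolated kinases do not promise a usable light signal.

**2. Which conditions and threshold should she use?**

She should measure HAI-1's enhancement of a low AI-2 dose. First she should cross the signals at zero and from 0.1 to 25 µM, using D-HAI-1 because the L-form is essentially inactive. AI-2 should saturate near 5 µM. The promising region is 0.1–0.25 µM AI-2 plus 0.1 µM HAI-1, where light should roughly double, with no benefit expected from more HAI-1. That boost also verifies the reagent.

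Define R as blank-corrected light divided by optical density, and confirm that R(both) > R(HAI-1) + R(AI-2) − R(vehicle). Complete HAI-1 blockade would only about halve the mixture's light, so her threshold would miss partial blockers. She should instead score loss of half the increment R(both) − R(AI-2), provided this exceeds replicate noise. Testing each compound with AI-2 alone reveals general dimming.

**3. What must she verify before committing the library?**

She must measure the window herself, since laboratories report mixed responses. Reading early and late, and comparing a triple synthase mutant with and without a CAI-1 source, will test the unproven idea that late brightness depends on CAI-1. Overnight incubation, spent medium or a receptor mutant would each require fresh calibration, because HAI-1 may then induce strongly.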